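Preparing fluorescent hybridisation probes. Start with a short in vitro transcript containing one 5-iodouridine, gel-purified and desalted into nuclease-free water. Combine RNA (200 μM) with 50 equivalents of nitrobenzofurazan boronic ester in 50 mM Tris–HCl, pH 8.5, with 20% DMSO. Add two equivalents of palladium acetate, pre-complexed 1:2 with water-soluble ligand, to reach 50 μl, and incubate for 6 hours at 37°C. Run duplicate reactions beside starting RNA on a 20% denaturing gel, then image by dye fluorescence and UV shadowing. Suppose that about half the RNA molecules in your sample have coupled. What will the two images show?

Your RNA spends six hours warm and mildly alkaline beside 400 μM palladium, so the first question is whether its backbone survives. Occasionally a 2′-hydroxyl will lose its proton and attack the neighbouring phosphate. However, Tris set to pH 8.5 at room temperature falls to about 8.2 at 37°C, there is no added magnesium, and the ligated palladium prefers base nitrogens to phosphate oxygens. Losing half of a 10- to 20-mer would take roughly one cleavage per ten thousand linkages per minute. I would expect rates around a hundredfold lower, giving faint fragments at most.

Meanwhile, palladium inserts into the carbon–iodine bond. The RNA then either receives the dye-bearing group or sometimes picks up hydrogen, leaving ordinary uridine. That side reaction limits yield, but it hardly changes your picture, because deiodinated RNA is nonfluorescent and runs with or very near the starting material. Coupled molecules carry their dye through a stable carbon–carbon linkage, so they keep it during ordinary loading and electrophoresis. The added bulk should slow a short transcript enough to resolve it on a 20% gel.

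UV shadowing should therefore show one band in the starting RNA lane and two in each reaction lane, one at about the starting position and a slower product band. They should be of broadly similar darkness, although the dye adds some UV absorbance. Each reaction holds 10 nmol of RNA, so loading a fifth gives about 1 nmol per band, which is enough to see. The fluorescence image should show one main RNA band in each duplicate, matching the upper shadow, with no signal from the lower band or the starting RNA. Leftover dye may fluoresce near the wells or as a diffuse patch, and precipitating the RNA before loading will reduce that.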